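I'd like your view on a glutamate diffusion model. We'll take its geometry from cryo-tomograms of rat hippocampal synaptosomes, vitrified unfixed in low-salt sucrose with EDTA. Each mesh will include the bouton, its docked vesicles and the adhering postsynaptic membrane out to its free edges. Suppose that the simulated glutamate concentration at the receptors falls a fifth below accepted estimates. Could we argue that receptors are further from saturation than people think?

Shrinkage from fixation and dehydration, the usual objection to electron microscope geometry, doesn't apply to vitrified, unfixed material.

Your model does, however, inherit a volume whose walls have been through a homogenizer. Two walls can remain fastened together while the space between them changes, and every quantity calculated from that space then carries the error.

Those free edges tell me that your postsynaptic wall is an open patch. Once glutamate has spread across the cleft, its concentration varies roughly inversely with width. A gap 30% too large would lower it by nearly a quarter, enough to create your result.

Widening of that size is plausible. In your buffer, open-patch clefts can be about 40 nm, compared with 31 nm at intact synapses, and the postsynaptic density gives little warning. Terminals that keep a sealed postsynaptic compartment are around 32 nm. These figures are provisional, so trust their order more than their exact values.

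Before arguing about saturation, image sealed terminals from the same preparations, confirming closure through the volume and setting doubtful ones aside. Check their widths against intact synapses, and run the simulation separately for each class. Make the claim only if the low concentration persists in intact geometry, or in sealed geometry that agrees with it.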